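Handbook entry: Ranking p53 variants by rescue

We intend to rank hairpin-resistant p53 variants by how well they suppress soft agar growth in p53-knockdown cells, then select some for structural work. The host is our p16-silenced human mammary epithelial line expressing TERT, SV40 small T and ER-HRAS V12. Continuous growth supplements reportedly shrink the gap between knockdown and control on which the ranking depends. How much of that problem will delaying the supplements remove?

Expect a useful gap, but do not budget for a particular fold change or for empty control wells. With EGF, insulin and hydrocortisone present throughout, controls form many colonies and knockdown adds little, so even full rescue would barely register. With a three-day delay, expect fewer control colonies and substantially more from knockdown cells than from controls. How much of that improvement comes from timing is uncertain. The delay is not proven better side by side, and cell batch or knockdown strength could contribute to differences between runs.

1. Confirm knockdown by Western blot, since weak depletion narrows the gap under any schedule.
2. Before screening variants, plate one batch each of control and knockdown cells in same-day triplicates, both as described below and with supplements throughout. This measures what timing itself contributes.
3. Wash the cells so that supplemented medium is not carried into the gel.
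4. Layer 20,000 cells in 2 ml of 0.4% low-gelling agarose, in DMEM with 10% fetal calf serum, onto 2 ml of 1% agar. Exclude all three supplements from both layers. Keep the serum, because the schedule is known to work with it present.
5. Add 1 ml of DMEM with 500 nM 4-hydroxytamoxifen and no supplements, so that RAS is induced during withdrawal.
6. After three days, exchange the overlay for DMEM with 500 nM 4-hydroxytamoxifen, 5 ng/ml EGF, 5 µg/ml insulin and 500 ng/ml hydrocortisone to support outgrowth. This interval works but is not a proven optimum.
7. Refeed after one week and count at two weeks, keeping the timing identical so that wells are comparable.
8. If neither schedule separates the references, check p53 function, knockdown, induction and viability, because rescue cannot be scored without a gap.

Use the delay by default, include both references in every run, and rank the variants by their ability to limit colonies after transient supplement withdrawal.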